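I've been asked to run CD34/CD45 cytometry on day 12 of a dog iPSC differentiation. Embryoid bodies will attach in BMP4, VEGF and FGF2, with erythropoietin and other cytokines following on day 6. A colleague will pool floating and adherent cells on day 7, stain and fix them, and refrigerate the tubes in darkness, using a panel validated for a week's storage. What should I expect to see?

Day 12 sounds late for a fleeting population. I remember that monkey cells can finish secreting interferon before it is trapped for staining, and so appear negative. These dog progenitors are brief too, emerging on days 6–7 and sometimes gone by day 9.

But that loss needs a living culture that goes on changing. My cells will be fixed on day 7, so the wait cannot advance their development.

I'll keep the booking, gate single cells as usual and report a day 7 measurement. If the differentiation works, I expect a double-positive population, though I can't predict its size.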